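Any material that changes the light reaching a detector can be mistaken for the substance under study, especially if it moves during the measurement.

Calcium imaging through a mouse's cleared skull provides an example. Blood absorbs light, and when the animal runs, fluorescence can rise and fall even with a protein that cannot sense calcium. The quick rise possibly reflects narrowing vessels. It resembles neural activation, and correction with a reference wavelength may leave it in place.

Worked case

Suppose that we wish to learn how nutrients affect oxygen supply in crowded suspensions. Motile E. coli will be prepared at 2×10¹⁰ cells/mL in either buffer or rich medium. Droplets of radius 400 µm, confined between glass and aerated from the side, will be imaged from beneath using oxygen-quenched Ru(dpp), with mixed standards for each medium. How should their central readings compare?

Here too, mobile material lies between reporter and lens. Bacteria correspond to blood, and mixed standards to the incomplete reference correction. Oxygen penetrates about 600 µm in the buffer suspension but only about 220 µm in rich medium, where respiration is faster. Only the fed droplet should therefore develop an anoxic core. Its cells cease swimming, settle and dim the dye, so its centre will read too high, understating the effect of feeding.

Standards without a settled layer cannot reliably remove this error. The obstruction does, however, have a visible boundary. Delineate it in bright field at every time point, check that the enclosed cells are immotile, and record the area as inferred anoxic. Convert droplets without a core in full. In the others, convert only the motile shell, where oxygen should decline to about zero at the inner margin.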